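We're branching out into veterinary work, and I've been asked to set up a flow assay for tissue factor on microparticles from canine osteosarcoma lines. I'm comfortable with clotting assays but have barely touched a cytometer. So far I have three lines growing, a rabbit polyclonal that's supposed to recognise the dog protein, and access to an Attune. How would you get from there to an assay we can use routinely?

Validate the antibody on cells first, then on particles with and without tissue factor, using your clotting assays as the cross-check. Antibodies can stick to particles lacking their target even when IgG and antibody-only controls look clean. Book an experienced operator for the first sessions.

1. Titrate the antibody on all three lines, at roughly 1 to 10 µg/ml, with a bright secondary. Include matched rabbit IgG and canine cells confirmed to lack tissue factor, ideally a knockout.
2. Collect serum-free medium for 24 hours from test and negative cells, recording cell number and viability. Clear at 300 × g for 5 minutes and 2,500 × g for 15, then pellet at 20,000 × g for 30.
3. Set up the Attune with submicron beads, 0.1 µm filtered buffer, a side scatter threshold and the lowest flow rate. Expect to see only larger vesicles.
4. Label the antibody directly with PE or Alexa Fluor 647, spin out aggregates and stain equal amounts of test and negative particles identically for 30 minutes. Labelling requires BSA-free stock.
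5. Set the positive gate using the negative particles, and accept only signal consistently above several negative preparations. Include medium-only, antibody-only, IgG and 0.1% Triton controls. Dilute until counts fall proportionally, showing that particles are counted singly.
6. Fix the settings, check repeatability over three days and report events per million cells. Freeze aliquots of your best preparation and the negative particles as controls for every run.

If staining is too dim, try bead capture, keeping the negative particles and checking the antibody on blocked, particle-free beads. If the antibody fails, use factor Xa generation with and without factor VIIa, which is usually more sensitive and may be the better routine assay.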